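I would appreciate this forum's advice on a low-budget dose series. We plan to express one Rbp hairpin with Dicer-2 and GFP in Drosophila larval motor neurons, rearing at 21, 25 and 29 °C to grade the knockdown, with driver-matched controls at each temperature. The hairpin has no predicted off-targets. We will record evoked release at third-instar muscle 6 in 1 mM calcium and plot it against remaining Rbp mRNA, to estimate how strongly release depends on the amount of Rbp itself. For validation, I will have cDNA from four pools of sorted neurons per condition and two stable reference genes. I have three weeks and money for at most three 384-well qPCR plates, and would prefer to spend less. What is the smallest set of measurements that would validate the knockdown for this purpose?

The tempting minimum is Rbp plus our two references, so let's see whether that supports the plot we want. Two genotypes at three temperatures with four pools give us 2 × 3 × 4 = 24 samples.

Temperature changes release as well as Gal4 activity, but our matched controls cover that, along with Dicer-2 and GFP. Sorting limits dilution by untargeted cells, and direct off-target silencing is unlikely given the prediction. Knockdown might plateau instead of forming three steps, but we'll see that because we're plotting measured mRNA.

The harder part is "Rbp itself". Neurons can adjust to weakened transmission, and ours will have days to do so. Other release components might rise and cushion the defect, or fall with Rbp and exaggerate it. A perfectly specific hairpin could produce either response, and neither our driver controls nor our reference genes would reveal it. We don't know that this happens here, but it would change what the slope means.

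The most relevant candidates are Rbp's functional partners, brp, cacophony, Rim and unc-13. Can we afford them? Three genes in duplicate take 24 × 3 × 2 = 144 wells, which already commits us to a plate. Seven take 24 × 7 × 2 = 336, leaving 384 − 336 = 48 for negative controls and short dilution checks. The extra cost is primers and master mix, and with four biological pools we gain little from technical triplicates.

We also can't assume that mRNA tracks protein at the terminal, since translation and protein stability may buffer the loss. More qPCR wouldn't resolve that, so our claim has to stay at the transcript level.

Let's run one plate, then, with Rbp, both references and those four partners in duplicate on all 24 samples, each knockdown normalized to its own temperature control. We can be fairly confident that Rbp mRNA and release will fall together, but much less sure that the partners will hold still. If they do, an Rbp-specific reading is better supported. If they move, we report the curve as the combined effect of knockdown and the accompanying changes.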